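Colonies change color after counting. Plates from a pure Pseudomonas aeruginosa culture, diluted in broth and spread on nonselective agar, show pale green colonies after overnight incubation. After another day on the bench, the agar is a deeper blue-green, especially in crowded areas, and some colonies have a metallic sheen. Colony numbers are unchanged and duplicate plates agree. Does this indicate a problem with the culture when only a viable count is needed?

No, this is normal for Pseudomonas aeruginosa, and you can use the count you recorded after overnight incubation.

The early pale green comes largely from pyoverdine, a yellow-green fluorescent pigment. The deeper blue-green is pyocyanin, which is made mainly once the cells are dense and growth has slowed. It keeps accumulating on the bench and diffuses into the agar, so crowded areas darken most. The metallic sheen is also a familiar feature of this species and often becomes more obvious as colonies age. Neither change affects how many viable cells were in the sample when you plated it.

Unchanged numbers suggest that the overnight count did not miss slow-growing colonies, and the matching duplicates show that the plating was consistent. There is no need to repeat the count or re-identify the culture.

For routine counts, the usual practice is enough:

1. Read the plates at a consistent time, usually after 18 to 24 hours at 35 to 37 °C, because older colonies tend to spread and merge.
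2. Choose a dilution giving about 30 to 300 colonies, and count them all regardless of shade or sheen.
3. Divide the mean count by the volume plated in mL and multiply by the dilution factor. For example, 150 colonies from 0.1 mL of a millionfold dilution gives 1.5 × 10^9 CFU/mL.

If you cannot count straight away, put the incubated plates upside down at 4 °C and read them within a day or two. This keeps the colonies distinct and slows further darkening.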